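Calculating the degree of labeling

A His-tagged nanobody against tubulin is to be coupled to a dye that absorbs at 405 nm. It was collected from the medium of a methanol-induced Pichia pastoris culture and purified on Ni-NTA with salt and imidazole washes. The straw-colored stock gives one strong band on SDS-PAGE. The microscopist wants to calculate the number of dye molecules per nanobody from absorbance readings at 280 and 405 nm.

The stock has color before any dye has been added. Proteins secreted by Pichia can carry a yellow pigment that absorbs broadly near 400 nm and would be counted as dye. A gel does not reveal it, and it clings to the protein through imidazole and even 1 M NaCl.

Repurify before labeling. Load PBS-dialyzed material onto Ni-NTA and work in 20 mM Tris, 150 mM NaCl, pH 8.0. After 20 column volumes (CV) with 20 mM imidazole, **wash with 20 CV containing 1% lauryldimethylamine N-oxide (LDAO), then 30 CV without detergent**. Elute with 300 mM imidazole. Triton X-100 cannot replace LDAO, because it leaves the pigment attached.

Expect little protein loss, although experience is limited to a few related nanobodies. Begin with small treated and untreated portions, compare their tubulin binding, and look for protein in the detergent wash by SDS-PAGE. Scan both at equal protein concentration against elution buffer. Once the unlabeled protein shows no absorbance from 350 to 500 nm, couple the dye and calculate the ratio normally.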